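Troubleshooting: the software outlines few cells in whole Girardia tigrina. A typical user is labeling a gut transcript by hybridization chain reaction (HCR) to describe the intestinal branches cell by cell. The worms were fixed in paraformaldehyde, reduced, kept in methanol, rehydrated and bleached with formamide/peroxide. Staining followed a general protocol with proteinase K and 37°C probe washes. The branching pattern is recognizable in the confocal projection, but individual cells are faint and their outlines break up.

An image like this forms when probes and hairpins pass through fixed tissue, bind their target and build fluorescent polymers there. A recognizable pattern needs only modest signal, whereas outlining a buried cell needs strong contrast. Proteinase K helps reagents get inside but barely brightens cells, and an SDS soak helps with neither problem. Warm washes reduce the signal further.

**Main fix.** Take fresh bleached worms and replace digestion with 30 minutes in DEEP-Clear S1 at 37°C. Do not skip it because the pigment is gone. This mixture of THEED, Triton X-100 and urea makes labeling brighter and more even at depth, possibly by removing lipids and loosening tissue, although that is unproven. Combining it with protease brings no extra benefit.

**Then continue as follows.**

1. Wash out S1 with SSCT, which is 5× SSC containing 0.1% Triton X-100.
2. Keep samples at 37°C for a 30-minute prehybridization and two hours with 10 nM probes. An overnight incubation will not rescue faint cells.
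3. Move to the bench, around 23°C, for four half-hour washes in HCR wash buffer. This second important change roughly triples the signal.
4. After an SSCT rinse and equilibration in amplification buffer, leave overnight at room temperature in 60 nM of each hairpin.
5. Wash for more than an hour in SSCT, give ten minutes each in 4% paraformaldehyde and 0.125 M glycine, and wash again.
6. Choose ProLong Glass for long scans, or 80% glycerol or Fluoromount-G for slightly more light. Never use Scale S4, which abolishes HCR fluorescence. DEEP-Clear S2 is unnecessary.

**Confirm the repair.** This advice rests on limited work in small Schmidtea mediterranea, so run digested and untreated Girardia beside the S1 samples. Hold imaging settings constant, graph cell intensity against depth, and check the software against hand counts in single deep planes. Because cooler washes are less selective, include worms with the transcript knocked down as well as a no-probe sample.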